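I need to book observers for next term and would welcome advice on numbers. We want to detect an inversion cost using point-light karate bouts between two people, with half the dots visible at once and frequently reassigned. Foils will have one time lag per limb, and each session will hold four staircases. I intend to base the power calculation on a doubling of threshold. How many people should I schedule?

Your calculation borrows an effect size that depends on how the alternatives differ. If a treatment removes something present in both, the effect on discrimination may be close to zero, and replication will merely estimate that zero more precisely.

One lag per limb preserves each limb's natural movement, so foil and target probably both look human and both lose that appearance upside down. Such foils give about equal thresholds across orientations. You would budget for a doubling, miss it, and perhaps spend another term recruiting.

The doubling belongs to foils whose joints are desynchronized within limbs, so change those before booking. With three limbs per figure, draw three lags and let every limb use all three, assigned randomly to its joints. Keep your current foils as a control, built from the same lags. Your four staircases can then cover both schemes in both orientations. Allow about 1.5 seconds per clip throughout, as whole-limb judgements need over twice the viewing time and suffer in brief displays.

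Then run a small pilot, take the logarithm of each observer's inverted-to-upright ratio, and set your sample size from its spread, anticipating a ratio near two for the within-limb condition only.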